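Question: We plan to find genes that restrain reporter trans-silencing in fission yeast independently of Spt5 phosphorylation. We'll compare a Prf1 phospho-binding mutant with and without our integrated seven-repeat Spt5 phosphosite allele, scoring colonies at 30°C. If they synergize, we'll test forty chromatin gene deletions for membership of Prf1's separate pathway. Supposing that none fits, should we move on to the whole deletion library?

Best answer: Before widening the search, look at the reason for believing that a second pathway exists. It would rest on an allele that differs from wild type in two ways, only one of which you intend to study. A change made for ease of construction can be invisible alone and still matter greatly once other parts of the system are weakened. Its contribution then gets credited to the intended mutations.

Your extra change is the loss of eleven of Spt5's eighteen repeats. With seven repeats, the phosphosite and Prf1 mutations together silence most colonies. With eighteen, adding the Prf1 mutation gives no clear increase. You could therefore search the entire library for a pathway that was inferred from array length.

Treat shortening as a third mutation, able to turn epistasis into strong synergy even though the short control looks wild-type and the phosphosite mutant alone behaves alike at both lengths. Your next step is to synthesize an eighteen-repeat array with every site substituted and put it at the endogenous locus. Compare all eight combinations of length, site and Prf1 genotype in biological replicates. If the full-length double mutant stays near the stronger single mutant, favour a shared pathway. Expand the search for a separate one only if synergy survives at eighteen repeats.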